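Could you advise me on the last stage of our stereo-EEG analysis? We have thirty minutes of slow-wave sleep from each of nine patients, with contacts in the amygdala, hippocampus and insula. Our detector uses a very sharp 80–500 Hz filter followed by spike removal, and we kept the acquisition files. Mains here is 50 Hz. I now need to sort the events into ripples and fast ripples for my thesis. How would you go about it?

Most people split the filtered events at 250 Hz, but that turns leaked gamma into ripples. Short bursts have wide spectra, so your sharp filter admits their upper tails, and spike removal spares them.

Go back to the acquisition files. At each event's envelope maximum, take the Stockwell spectrum of the unfiltered trace and pick the peak over 60–500 Hz. Then make three bins, divided at 80 and 250 Hz. Don't be surprised if about one event in five lands in the lowest, although patients vary. Report that gamma bin too, as it may still reflect epileptic tissue.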